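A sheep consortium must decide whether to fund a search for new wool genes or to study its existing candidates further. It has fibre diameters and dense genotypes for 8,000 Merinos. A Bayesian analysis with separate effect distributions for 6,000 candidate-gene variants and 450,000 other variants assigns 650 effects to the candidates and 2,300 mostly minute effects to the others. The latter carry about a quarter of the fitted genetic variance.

Question 1: Does that quarter justify the search?

It does not by itself. Weak effects are poorly localised, and the huge second class contains many linked proxies for candidate variants. In BayesRC-type models, these proxies can collect thousands of effects and a variance share this large without being causal. In other circumstances they collect little, so dismissing the quarter is equally premature.

Question 2: What should be done before the money is committed?

Build artificial fibre diameters from the same Merino genotypes, preserving heritability, sample size and class membership. Confine causal variants to the candidates first, then relocate increasing shares. Analyse replicates exactly as before, and record every scenario matching the observed component counts and variance split.

Question 3: Which outcomes would favour searching?

The search gains support if only scenarios with outside causes match. Strongly supported large effects in weak linkage disequilibrium with the candidates also provide targets. If the candidates-only scenario matches, the counts cannot make the case for new genes, although undiscovered genes may still exist.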